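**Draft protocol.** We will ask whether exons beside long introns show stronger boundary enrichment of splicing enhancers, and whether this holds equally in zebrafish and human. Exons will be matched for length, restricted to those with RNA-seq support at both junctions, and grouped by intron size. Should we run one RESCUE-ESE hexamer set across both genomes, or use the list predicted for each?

**Comments.** Misannotated fish boundaries would worry most readers, but the junction reads take care of that.

The second option lets the scoring rule vary along with the species. Rules learned from different datasets inherit different artefacts, which then look like findings. The zebrafish list is largely C-rich and A-poor, and prefers amino acids depleted near zebrafish boundaries, even though these boundaries closely follow the mammalian pattern. It would probably mute or invert enrichment, so a relationship with intron size could seem peculiar to humans. Take the first option, with these checks.

1. Split the lists into shared and species-specific motifs, and compare their composition with coding sequence and verified enhancers.
2. Trim exons to whole codons and halve them. Regress amino acid frequency on distance over codons 2 to 34, and confirm that the species' slopes agree.
3. Rank-correlate slopes with amino acid representation in each list. A usable list should give a negative value.
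4. Include the human list and the 34 shared hexamers, as neither is proven in fish. Scan both genomes with each that passes, reporting suspect motifs separately.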